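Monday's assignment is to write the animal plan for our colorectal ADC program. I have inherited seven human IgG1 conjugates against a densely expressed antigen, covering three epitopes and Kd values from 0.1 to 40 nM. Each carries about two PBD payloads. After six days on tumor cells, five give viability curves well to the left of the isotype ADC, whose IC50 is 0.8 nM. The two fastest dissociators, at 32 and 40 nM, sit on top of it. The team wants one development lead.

The customary move is to advance only ADCs that beat isotype in culture, but even a forgiving version of that gate can throw away the eventual winner. A payload this potent kills through pinocytosis or free drug at concentrations too low for moderate binders to engage. Putting 0.8 nM into C/(C + Kd), I get about 2% occupancy for both fast dissociators, avidity aside. Their negatives tell me almost nothing. Meanwhile, the plates cannot reveal whether my tight binders will lodge around vessels or be cleared faster through antigen.

First, I will base entry on internalization and specific cell binding after conjugation, with titrations reaching well beyond Kd. Failure on either, or a poor-quality conjugate, is grounds for removal.

Second, I will report the viability results, with isotype and antigen-negative controls, as measures of payload sensitivity and background. If seven candidates are too many, I will keep all three epitopes and both ends of the affinity range.

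Third, the xenograft arms will have equimolar dosing and matched loading, with an isotype ADC arm to show that responses depend on the target.

Fourth comes the part I won't trade away. I will lower doses roughly threefold, perhaps from 3 to 1 to 0.3 mg/kg, continuing until candidates separate. Everything may work at the top dose. I need six to seven weeks of measurements to see which tumors return.

Fifth, I will stain for human IgG in tumors collected at 24–72 hours and assay circulating antibody for no less than three weeks. Stopping at day seven could miss diverging exposure.

Finally, I will pick on persistent low-dose control and tolerability, remembering that the most effective antibody might still need a safer payload.

I shouldn't promise that weaker wins. The evidence covers little ground, affinity is entangled with epitope and format, and the benefit varies by payload. Our own dose series has to settle it.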